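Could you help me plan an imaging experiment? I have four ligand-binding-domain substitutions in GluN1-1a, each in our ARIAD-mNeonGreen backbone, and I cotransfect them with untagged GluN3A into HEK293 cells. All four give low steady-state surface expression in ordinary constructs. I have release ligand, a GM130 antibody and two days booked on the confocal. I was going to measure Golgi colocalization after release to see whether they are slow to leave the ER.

Your plan suits this receptor. Golgi colocalization misleads when cargo moves on without accumulating there, as GluN1/GluN2A can in HEK293 cells. In that case wild type looks as flat as a retained mutant, and surface staining at 60 minutes is the better comparison. You are using GluN3A, which gives Golgi enrichment by 30 minutes, so I would proceed as follows.

1. Transfect wild type and all four mutants side by side, keeping DNA amounts constant, and allow about 24 hours for expression.
2. Give one coverslip per construct 1 µM release ligand for 30 minutes. Leave a matching coverslip untreated as time zero.
3. Fix in 4% paraformaldehyde, permeabilize, and stain for GM130 with a secondary antibody spectrally distinct from mNeonGreen.
4. Image with identical settings and no saturated pixels. Aim for at least 50 cells per condition across independent transfections.
5. Outline each cell and draw its Golgi mask from the GM130 channel alone. Subtract background, then divide mean mNeonGreen intensity inside the mask by the mean in the rest of the cell.
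6. Look at wild type first. The evidence on these routes is thin and labs do not all agree, so confirm that its ratio climbs between 0 and 30 minutes in your hands. If it does not, check that release worked before interpreting any mutant.
7. Analyze the log-transformed ratios with variant and ligand as factors, accounting for transfection batch. The interaction tells you whether a substitution changes the response to release.

A mutant with a smaller rise than wild type has reduced Golgi accumulation at that time. Together with your low steady-state surface expression, that would support an early trafficking defect.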